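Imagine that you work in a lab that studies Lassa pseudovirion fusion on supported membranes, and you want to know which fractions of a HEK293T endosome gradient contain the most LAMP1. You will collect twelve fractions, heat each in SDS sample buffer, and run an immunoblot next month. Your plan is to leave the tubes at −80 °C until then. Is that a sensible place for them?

Ask yourselves what those tubes will have to do afterward. Freezing is a problem when endosomes must become planar membranes for a fusion assay: the membranes come out malformed, and particles dock on them without fusing. That is why we refrigerate such stocks and use them within two weeks. But these fractions will already be denatured in sample buffer. A blot needs no bilayer and no active lipids or proteins, only LAMP1 that the antibody can detect. So freeze them at −80 °C as planned, and next month thaw, mix and load them.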